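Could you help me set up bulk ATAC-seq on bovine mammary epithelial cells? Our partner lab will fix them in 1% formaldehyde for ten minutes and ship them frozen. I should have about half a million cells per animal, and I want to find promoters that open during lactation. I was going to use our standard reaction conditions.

Start from 55 °C for tagmentation. In lightly fixed human B cells, the standard 37 °C costs promoter signal, and 55 °C lifts transcription start site (TSS) enrichment by about half while increasing mitochondrial reads. Unfixed nuclei do worse when heated.

Since yours is another cell type, divide one shipment between the two temperatures, with replicates, and sequence roughly 1 million reads each. Compare TSS enrichment, mitochondrial fraction and fraction of reads in a common peak set. I expect better enrichment with little change in the peak fraction. Given that result and tolerable mitochondrial reads, process every animal at 55 °C.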